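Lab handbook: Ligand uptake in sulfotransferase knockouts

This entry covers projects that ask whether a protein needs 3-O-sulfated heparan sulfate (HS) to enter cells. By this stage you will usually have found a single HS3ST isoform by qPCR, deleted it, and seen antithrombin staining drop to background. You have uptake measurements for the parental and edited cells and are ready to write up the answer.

A quick write-up would call these cells free of 3-O-sulfate when most of it may still be there. Antithrombin recognizes only certain motifs, and undetectable transcripts do not guarantee absent products. An HS3ST1 knockout can pass both checks and keep roughly three-quarters of its measured 3-O-sulfated material. Evidence for that fraction is thin, so measure your own.

1. Digest about four million cells per genotype with protease to release the chains. Add a carbon-13-labeled recovery standard to track losses, purify HS by anion exchange, and desalt.
2. Add carbon-13-labeled 3-O-sulfated oligosaccharide standards. Cover several motifs, because one may vanish while the others persist.
3. Digest with heparin lyases I and II, then add labeled disaccharide standards to quantify the bulk of the chain.
4. Derivatize with 2-aminoacridone and measure both disaccharides and tetrasaccharides by LC-MS/MS. Many 3-O-sulfated sites survive as tetrasaccharides, which routine analysis misses.
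5. Multiply each native-to-standard peak area ratio by the amount of standard. Compare each 3-O-sulfated species and their sum between genotypes. Check recovery and N-, 2-O- and 6-O-sulfation, since shifts could confound the comparison.
6. Restrict your claim to the structures that disappeared, remembering that those outside the panel are unmeasured. Without mass spectrometry, speak only of the deleted enzyme's products. Unchanged uptake after HS3ST1 deletion shows only that HS3ST1-dependent, antithrombin-binding HS is dispensable. After a partial decrease, the remaining uptake may still need 3-O-sulfate.
7. For the broader question, use heparinase to learn whether HS matters at all. Then compare synthetic oligosaccharides differing only by a 3-O-sulfate in binding and uptake competition assays, allowing that a preference could reflect charge alone. Antithrombin blocking would miss the same sites as staining.
8. Confirm any decrease by rescue with active versus catalytically inactive enzyme. Rescue by the active form alone shows that its products contribute, whatever else remains.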